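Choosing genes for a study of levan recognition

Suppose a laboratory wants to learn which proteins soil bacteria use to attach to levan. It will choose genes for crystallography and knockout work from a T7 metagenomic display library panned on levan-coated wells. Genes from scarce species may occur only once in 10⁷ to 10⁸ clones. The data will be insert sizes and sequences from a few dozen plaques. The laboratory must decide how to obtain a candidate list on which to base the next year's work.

The list depends above all on how long panning continues. A clone can be picked only once it is common, and rare carbohydrate binders can rise slowly. On mucin, a fucose-binding clone starting at one in 10⁸ requires six or more rounds to reach about 10%. At a steady 15-fold per round, the customary four rounds leaves it near one in 2,000. A few dozen plaques would then suggest, wrongly, that there was nothing to study.

First, check the protocol, since that rate is not established for other binders or glycans. Dilute a known levan binder into insertless phage at several ratios, including the rarest to be recovered. Pan the mixtures, perform plaque PCR each round, and note when the binder reaches about 10%. If it fails to appear, review coating, washing and elution. A fast control does not show that unknown clones will be equally fast.

Second, pan the library. A workable procedure uses T7Select 10-3b at about 3,000 copies per clone. Binding is overnight at 4°C in round one and two hours at 37°C thereafter, with shaking at 100 rpm from round six. The blocker alternates every two rounds between 3% BSA and 5% skim milk. Six washes with Tween-containing buffer and three without precede an hour's elution at 37°C, for which fructose or levan itself will serve. Eight rounds recovers real levan binders from a metagenomic library.

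Third, identify recurring insert sizes and confirm them by sequencing. A few clones typically dominate. Whether others are lost is not established, so the list should not be read as a complete inventory.

Finally, test candidates as purified proteins. Some enriched clones show no detectable binding, and the eluant does not reliably predict specificity.

The laboratory should choose no genes before round six, and should schedule eight rounds unless its control needs more.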